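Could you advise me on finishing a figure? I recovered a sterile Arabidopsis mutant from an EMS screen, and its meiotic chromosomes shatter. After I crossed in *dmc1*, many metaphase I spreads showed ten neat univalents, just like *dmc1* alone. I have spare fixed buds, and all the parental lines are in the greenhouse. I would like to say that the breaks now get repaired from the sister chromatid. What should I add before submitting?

A univalent can look whole while carrying breaks that show only once its sister chromatids part, probably because cohesion holds the pieces together. Your images therefore cannot establish repair.

Spread those spare buds and count fragments in about 50 anaphase II to early telophase II cells per genotype, using several plants each of wild type, both singles and the double. Exclude metaphase II, when sisters remain joined. Count seeds per silique too. Claim repair only if late fragmentation and seed set both approach *dmc1* levels, and you can show that breaks form.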